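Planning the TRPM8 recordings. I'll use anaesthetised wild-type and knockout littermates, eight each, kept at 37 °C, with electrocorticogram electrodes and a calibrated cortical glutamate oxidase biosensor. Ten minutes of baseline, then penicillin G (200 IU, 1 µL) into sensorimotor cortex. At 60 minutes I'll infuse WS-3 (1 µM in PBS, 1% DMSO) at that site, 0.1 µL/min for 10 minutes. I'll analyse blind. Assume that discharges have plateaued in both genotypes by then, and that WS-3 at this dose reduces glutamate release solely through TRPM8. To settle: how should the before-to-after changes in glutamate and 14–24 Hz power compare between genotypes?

The straightforward expectation is that WS-3 lowers extracellular glutamate in wild-types, with 14–24 Hz power falling as excitatory drive to the focus weakens. Knockouts lack the target, so both measures should stay near their plateau.

Could the DMSO produce or hide that pattern? It can affect excitability, and it is going directly into the focus. However, the total is 1 µL of a 1% solution, or 10 nL of DMSO, delivered over ten minutes and diluted as it spreads. Any effect should be small beside established penicillin discharges. Both genotypes also receive the same solvent, volume and rate, so a solvent effect or local dilution of glutamate would appear in both. To create a false difference, the vehicle would have to act differently depending on TRPM8, and to hide a real one it would have to nearly silence or saturate the focus. Neither is plausible at this dose.

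For each animal, I will compare the plateau just before 60 minutes with a matched window after infusion, then test the genotype-by-time interaction. Any small shared infusion effect drops out of that comparison.

The original expectation holds. Wild-types should show a clearly larger fall in glutamate and, with it, in 14–24 Hz power, while knockouts show little or no change. That difference can be attributed to WS-3 acting through TRPM8.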